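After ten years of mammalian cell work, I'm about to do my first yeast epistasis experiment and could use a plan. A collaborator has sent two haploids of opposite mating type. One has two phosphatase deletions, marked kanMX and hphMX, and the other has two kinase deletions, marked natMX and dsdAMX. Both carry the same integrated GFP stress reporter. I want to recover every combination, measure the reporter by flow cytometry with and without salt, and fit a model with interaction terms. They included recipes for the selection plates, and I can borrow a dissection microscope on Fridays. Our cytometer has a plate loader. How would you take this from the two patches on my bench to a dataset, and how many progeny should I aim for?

Aim for about 60 tetrads, giving roughly 200 viable spores. With four unlinked loci, that averages twelve for each of the 16 genotypes, so you should get six independent isolates of nearly all. Check map positions first, and confirm that the reporter is at the same locus in both parents.

Streak and freeze the parents, mate them overnight on YPD, and select diploids on YPD with G418 and clonNAT. Grow one fresh, then sporulate in 1% potassium acetate with any required supplements for five to seven days at 25 °C. Digest with Zymolyase (about 0.5 mg/mL, ten minutes, 30 °C) and dissect, allowing three Fridays while learning. Random spores are a faster fallback, but hide lethal combinations.

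After three days, replica plate to the four selections, check for 2:2 segregation and score mating type. Keep small colonies, which may be your interesting genotypes. D-serine calls can be wrong in either direction even when controls look right, which distorts interaction estimates. The rate on your plates is unknown, so confirm dsdAMX by colony PCR in every isolate you'll measure, using a flanking primer plus cassette and native gene primers that give different band sizes. Spot-check the antibiotic markers in about 30. Freeze six isolates per confirmed genotype in 15% glycerol, balancing mating types.

Grow them to early log phase in synthetic complete, in randomized wells, with a GFP-negative control. Pilot 0.4 M NaCl for 30 to 120 minutes, then collect 10,000 singlets per well, with and without salt, on three days. Stagger salt addition to match reading order.

Model log median fluorescence against the four deletions, salt and their interactions, with isolate and day as random effects, and check whether cell size explains any differences.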